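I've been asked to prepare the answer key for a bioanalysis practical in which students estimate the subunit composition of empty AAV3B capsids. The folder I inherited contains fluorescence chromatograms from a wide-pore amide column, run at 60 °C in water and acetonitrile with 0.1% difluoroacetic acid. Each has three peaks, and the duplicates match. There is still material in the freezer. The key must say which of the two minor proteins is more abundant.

A key copied from these areas could rank the proteins backward. With AAV2, a hot column holds the proteins less firmly and VP1 spills into VP2, sometimes halving their apparent ratio despite matching duplicates. I don't know whether AAV3B behaves likewise, so I need to check.

I'll run one aliquot on a shallow gradient at 25 °C, then at 45 and 60 °C. If the pair trades area while its total stays put, that indicates overlap. I'll use whichever temperature separates them best. If none resolves them, my key will combine them.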